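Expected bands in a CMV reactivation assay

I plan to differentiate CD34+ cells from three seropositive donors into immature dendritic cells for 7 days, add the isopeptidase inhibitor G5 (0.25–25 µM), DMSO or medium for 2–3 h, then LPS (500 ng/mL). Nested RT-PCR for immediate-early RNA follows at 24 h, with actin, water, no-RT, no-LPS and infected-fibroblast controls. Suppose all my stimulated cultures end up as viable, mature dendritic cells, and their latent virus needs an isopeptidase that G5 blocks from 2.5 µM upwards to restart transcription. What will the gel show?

Let's imagine that the gel misleads us although every control behaves, and ask where that could have happened.

The least visible step is sampling. Naturally latent genomes are rare, roughly one positive cell in ten thousand or fewer, and only some reactivate. A small culture or RNA aliquot could contain no viral template, while abundant actin and infected-fibroblast RNA still amplify perfectly. That could plausibly give us an occasional false blank, so we want generous, equal cell inputs. To imitate inhibition, though, dropout would have to strike the higher G5 doses while sparing medium, DMSO and the low dose in all three donors. That is unlikely, and consistently inadequate input would reveal itself as blank LPS-only lanes.

Next we consider timing. If transcription had already restarted during the seven days of differentiation, G5 would arrive too late, and nested PCR could turn a little existing RNA into a strong band. But immature dendritic cells generally express little or no immediate-early RNA until a maturation stimulus arrives, and we add G5 two to three hours before that stimulus. Appreciable early reactivation would also appear in the no-LPS lane.

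Finally, G5 can inhibit cellular isopeptidases, so it could erase a band by killing cells or preventing maturation. Here we are given viable, mature cells throughout, which removes that explanation, although the gel cannot tell us whether the relevant enzyme is viral or cellular.

So we expect an immediate-early band of the nested product's size with LPS plus medium, LPS plus DMSO and LPS plus G5 below 2.5 µM, and no band from 2.5 through 25 µM. The no-LPS lanes should be negative for immediate-early RNA, water and no-RT lanes should be blank, and infected fibroblasts should be strongly positive. Actin should appear in all reverse-transcribed cell samples. Because nested PCR approaches saturation, we read presence or absence within each donor and should not expect a smooth gradient of brightness.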